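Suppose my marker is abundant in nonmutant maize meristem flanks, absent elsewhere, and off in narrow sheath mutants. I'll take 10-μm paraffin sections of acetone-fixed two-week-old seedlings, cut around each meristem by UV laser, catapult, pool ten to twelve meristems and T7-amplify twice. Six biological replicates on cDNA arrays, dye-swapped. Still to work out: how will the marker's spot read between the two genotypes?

The marker lies at the meristem's edge, so the first concern is that the ultraviolet cut destroys the very cells expressing it. A focused cut damages a track roughly a few micrometres wide, whereas the meristem is roughly 100 micrometres or more across and its cells are about ten. Erasing the difference would require losing nearly all expressing cells throughout the pool. A cut placed just outside the surface should cost only part of the outer layer, which might weaken the signal but would not remove an abundant transcript. Catapulting likewise exposes only a small part of the captured tissue.

The chemical handling could also lose RNA. Acetone precipitates cell contents without cross-linking them, so RNA remains extractable but is vulnerable when sections are floated on water. Warm paraffin adds some fragmentation, while the clearing solvent removes wax and lipid without dissolving RNA. Two T7 rounds then shorten the products towards their 3′ ends. This would matter if the spotted sequence were exclusively far upstream, but cDNA clones usually include the 3′ region, and both genotypes experience the same bias.

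Finally, pooling whole meristems dilutes the flank signal. Even a roughly tenfold dilution should leave an abundant transcript detectable, and the other cells contribute no marker to obscure the contrast.

The spot should therefore read clearly higher in nonmutant meristems and near background in narrow sheath mutants, with the colours reversing on dye swap. Background and any cross-hybridisation will make the measured ratio finite, understating the true on/off difference.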